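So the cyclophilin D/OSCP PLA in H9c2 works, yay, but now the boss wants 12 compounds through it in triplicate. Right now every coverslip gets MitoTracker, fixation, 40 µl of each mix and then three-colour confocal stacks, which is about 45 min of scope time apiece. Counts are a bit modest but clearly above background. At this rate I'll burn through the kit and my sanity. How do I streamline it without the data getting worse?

I'd drop the MitoTracker, move to a glass-bottomed 384-well plate and automate two-colour imaging. You don't need to show localisation in every sample, so keep the dye for a few separate coverslips that you don't count. MitoTracker Red CM-H2XRos at 500 nM can lower PLA counts, so yours may improve without it, though that's uncertain for other dyes and doses. Loading also depends on membrane potential, which your compounds may change, so staining everything alike may not cancel any loss.

- Use 15 to 20 µl of each mix per well, which at least halves your reagent use. Standard 96-well plates need about 40 µl, so they save little. Wash with a multichannel, keep the plate sealed and humidified, and fill the outer wells with buffer.
- Run three independent platings with one well per compound and three scattered vehicle wells. Add both single-primary controls and cyclosporin A at 1 to 2 µM, which should displace cyclophilin D. That makes 54 wells, or roughly 1 ml of each mix.
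- Keep antibody concentrations, enzyme dilutions and incubation times as they are, since modest counts leave little room for economising.
- Image DAPI and PLA on an automated widefield with a high-NA 40x lens, taking five to seven planes about 0.7 µm apart. H9c2 cells are flat enough to count from maximum projections, whereas a single plane will miss dots. Aim for 50 to 100 cells per well.
- Count in CellProfiler or Fiji with fixed settings, and compare each compound with its own plate's vehicle. Record cell number to flag toxicity, and add a whole-cell stain if cell size changes.

First, reimage an existing positive and negative coverslip with the quick settings, then pilot vehicle, cyclosporin A and a negative in the plate, all dye-free, to set your new baseline. If the separation holds up, go ahead. If widefield loses dots, use the confocal with saved positions, minimal averaging and the same short stacks. Without a plate stage, removable multiwell chamber slides are a good fallback.

Save the full stacks for hits, adding TOM20 staining in parallel wells and blots for both proteins to check that fewer dots don't just reflect fewer mitochondria or less protein.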